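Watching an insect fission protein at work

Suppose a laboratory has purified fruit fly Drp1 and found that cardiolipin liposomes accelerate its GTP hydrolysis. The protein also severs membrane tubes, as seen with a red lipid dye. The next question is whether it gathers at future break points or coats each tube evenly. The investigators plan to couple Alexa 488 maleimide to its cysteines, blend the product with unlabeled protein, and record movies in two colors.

A blend can sever tubes even when its visible molecules are inactive, because the unlabeled ones do the work. Each fluorescent candidate must therefore be examined by itself.

Human isoform 3 illustrates the risks. Routine Alexa 488 maleimide labeling virtually abolishes its lipid-stimulated hydrolysis. BODIPY-FL iodoacetamide can spare that activity but may promote aggregation, and GFP is harmful at either terminus. Laboratories report conflicting outcomes, so candidates for the fly protein need their own comparison.

After checking solubility, incubate each candidate at 1 µM with 1 mM GTP, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Run wild type in parallel, using a magnesium-containing buffer and temperature that suit it. Measure phosphate release with malachite green, and divide the rate with lipid by the rate without. Discard candidates whose ratio is near one, and compare absolute rates too. Next, confirm that each survivor, incubated alone with tubes for ten minutes, stays bound after washing.

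Only then prepare a blend. A C-terminal monomeric EGFP fusion mixed equally with unlabeled protein works for the human enzyme, but verify cutting against unlabeled fly Drp1 at matched tube radii.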